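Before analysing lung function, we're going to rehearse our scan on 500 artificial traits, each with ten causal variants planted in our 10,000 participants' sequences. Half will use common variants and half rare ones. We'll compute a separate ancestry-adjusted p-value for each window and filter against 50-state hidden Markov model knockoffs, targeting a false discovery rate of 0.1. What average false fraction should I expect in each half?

Simulation noise is the natural worry, but 250 traits per half should give reasonably steady averages. Look instead at the pairing of a one-at-a-time test with modelled negative controls. Such a test gathers signal from any correlated cause, and controls that preserve too little correlation gather too little signal, setting the bar too low.

Your null windows near planted variants would then clear that bar too often, pushing the false fraction upward. So be prepared for more than 0.1 in both halves. Even 50-state hidden Markov knockoffs can overshoot with marginal p-values, for common variants as well as rare. Lost correlation is only the probable explanation, and I can't predict the size of your excess.

Add an arm using sequential regression knockoffs, which should stay on target. Cluster tightly linked variants, regress each variant in turn on correlated neighbours outside its cluster and their existing knockoffs, and add permuted residuals to the fitted values, producing five sets jointly. Keep the traits and test unchanged, and count empty selections as zero. Take forward to lung function only a generator and score that meet 0.1 together.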